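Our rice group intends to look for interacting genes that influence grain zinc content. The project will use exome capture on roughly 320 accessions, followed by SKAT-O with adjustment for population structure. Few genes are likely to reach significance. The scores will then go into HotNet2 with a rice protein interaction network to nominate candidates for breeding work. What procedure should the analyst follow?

Each gene's p-value comes from pooling variants that only a few accessions carry. With so little information per gene, a causal gene can sit near the top of the ranking, among null genes, without reaching significance. Where we cut that ranking shapes what HotNet2 returns.

The starting rule below comes from simulated exomes with 10–50 causal genes, mostly clustered in iRefIndex. Rice and its network may behave differently, so steps 4 to 6 are required.

1. **Shortlist genes with a false discovery rate below 0.5.** In the simulated setting, the customary 0.05 reduces sensitivity toward that of testing genes singly, and a local false discovery rate inflection gives an unreliable cutoff.
2. **Fill the shortlist to 20 by p-value if necessary.** HotNet2 cannot run on fewer. Do not jump straight to 50 or 100, since with simulated traits those lengths make more than half of the reported genes false.
3. **Enter −log p for shortlisted genes and zero for all others.** This weights candidates by their evidence. Being shortlisted does not establish association, which still needs a strict corrected threshold.
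4. **Run the leading 20, 50 and 100 genes under one rule for the edge threshold, δ.** Twenty is a software limit and may be too few for zinc content. Holding the rule constant keeps tuning from confounding the comparison.
5. **Repeat the longer runs several times with decoys.** Retain the leading 20, and reassign the other scores to randomly drawn genes of similar network degree. Matching degree controls for how many connections a gene has.
6. **Compare how often the decoys and the genes they replaced are reported.** Roughly equal rates make the additions look like noise, while a clear surplus of originals suggests useful signal beyond rank 20. Send the breeders candidates from a longer list only when that surplus appears, and otherwise use the run from the initial shortlist.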